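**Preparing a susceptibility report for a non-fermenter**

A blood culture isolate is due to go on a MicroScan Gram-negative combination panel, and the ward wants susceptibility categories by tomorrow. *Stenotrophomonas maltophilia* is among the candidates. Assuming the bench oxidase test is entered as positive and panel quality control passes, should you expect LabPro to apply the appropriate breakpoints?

Most people would check the identification probability and release the report. However, a positive oxidase entry alone can give *S. maltophilia* another non-fermenter's name, even with a high score, and the breakpoints follow that name.

Look up the biotype with each oxidase value. If the species switches, test one fresh culture with your original oxidase product and a second brand together. When both are negative, use the oxidase-negative biotype. Otherwise, identify the isolate independently, for example by MALDI-TOF. Then interpret the MICs for the species you have established.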